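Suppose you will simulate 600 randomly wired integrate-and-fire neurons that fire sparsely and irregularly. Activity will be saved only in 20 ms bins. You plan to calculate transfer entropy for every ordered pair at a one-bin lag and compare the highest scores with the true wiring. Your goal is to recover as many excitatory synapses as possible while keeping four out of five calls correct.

**1. Why will the raw ranking disappoint, and what is the main repair?**

Transfer entropy can be large when one neuron's spike predicts another's silence. In networks like this, many high scorers are anticorrelated, and most of those have no synapse. They push up the threshold needed for 80% precision, hiding real connections.

Binarize the trains and count the combinations of sender i's state in one bin and receiver j's in the next. Call the counts n11, n10, n01 and n00, with i's state first. Multiply each score by the sign of n11·n00 − n10·n01 and keep the positive pairs. Under these conditions, that can yield seven to nine times as many connections at the same precision.

**2. What should happen to the surviving scores?**

Remove their background, which can add nearly as many connections as signing did. Raise the scores to the power that minimizes their skewness. For each pair, multiply i's mean outgoing score by j's mean incoming score, leaving the pair itself out of both means. Regress the transformed scores on this product and take the residuals.

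Then calculate v, the standard deviation of i's outgoing residuals times that of j's incoming residuals, and divide each residual by sqrt(max(v, median v)). Expect little from this last step with transfer entropy, although it is decisive for lagged coincidence counts.

**3. Does a negative score show that a pair is inhibitory?**

It does not. Most high-scoring anticorrelated pairs are unconnected, and in small, fast-firing simulated networks even excitatory synapses can score negative once delays reach about two bins. With precise spike times and varied delays, you would inspect 1 ms cross-correlograms before discarding anything, try signing at each pair's peak and check the pipeline in matching simulations. You will have only 20 ms bins, so sign at one bin, correct the positive scores and rank those as excitatory candidates.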